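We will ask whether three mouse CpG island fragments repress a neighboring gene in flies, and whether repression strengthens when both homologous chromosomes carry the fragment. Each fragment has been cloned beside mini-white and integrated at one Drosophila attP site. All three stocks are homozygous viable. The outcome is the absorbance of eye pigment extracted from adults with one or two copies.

The reference will be the fragment-free reporter at the same site. We will not assume that two copies double the pigment, because mini-white alone can rise far more, making a silenced line look normal. That excess varies by site and is thinly documented, so we will measure it.

Replicate extracts will each contain 30 to 50 heads, matched for age and sex. The primary endpoint is the pairing-sensitive silencing score:

(fragment heterozygote / fragment homozygote) / (reference heterozygote / reference homozygote).

Uncertainty will be propagated from all four means, and scores clearly above 1 will count as positive. We will report those means and the repression index, reference divided by fragment, for each zygosity. Readings near background will be flagged as imprecise. If the reference is unavailable, no score will be assigned.

Positive lines and the reference will be retested in a Polycomb mutant background, including transgene homozygotes. General claims, including negative ones, will require several sites with their own references. Conclusions will concern adult fly eyes and will not establish function in mice.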